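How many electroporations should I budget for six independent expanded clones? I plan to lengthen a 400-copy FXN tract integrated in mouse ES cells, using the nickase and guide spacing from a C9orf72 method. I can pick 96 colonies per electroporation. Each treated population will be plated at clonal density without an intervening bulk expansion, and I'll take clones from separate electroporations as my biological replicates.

Best answer: People usually worry about counting sister clones twice, but taking each replicate from a separate electroporation deals with that.

The weak point is that your calculation needs an event frequency, and your method comes from another sequence. A lesion that often lengthens one kind of repeat may hardly ever lengthen another, and replication can't rescue a rate near zero.

Your nick may be such a case. Despite working at C9orf72, it can give no expansions at FXN. The cause is unknown, but any budget based on C9orf72 could be far too small.

Base yours on wild-type Cas9 ribonucleoprotein, cutting once about 15 bp from the tract. Most FXN clones stay unchanged, while roughly 3% can gain 100–240 repeats. For frequency p, a 95% chance of at least one hit takes ln(0.05)/ln(1−p) colonies, which is about 100 at 3% and 300 at 1%.

Provisionally, allow seven or eight electroporations at 96 picks each. The rate is uncertain and other labs report mixed outcomes, so check your first plate against untreated subclones, confirm hits with long reads, and recalculate before scheduling the rest.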